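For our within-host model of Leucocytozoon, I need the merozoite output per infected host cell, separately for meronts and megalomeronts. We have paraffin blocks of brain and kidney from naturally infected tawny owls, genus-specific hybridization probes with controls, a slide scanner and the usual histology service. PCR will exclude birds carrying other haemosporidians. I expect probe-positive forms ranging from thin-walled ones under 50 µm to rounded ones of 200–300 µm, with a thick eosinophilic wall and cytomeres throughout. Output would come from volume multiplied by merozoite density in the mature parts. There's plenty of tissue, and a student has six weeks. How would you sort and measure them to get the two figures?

A 250 µm sphere has 125 times the volume of a 50 µm one, so a few misclassified structures could dominate the meront average. It also spans about sixty 4 µm sections, most of which understate its diameter. Grazing cuts are a minor source of confusion, since only about two percent of its profiles would fall below 50 µm, and those should show thick wall. The larger risk is that every megalomeront was once small, so size and wall thickness can confuse age with type. The probes and PCR establish the genus but cannot separate these stages.

The more useful distinction is the host cell nucleus, which in Leucocytozoon megalomeronts typically becomes a greatly enlarged central body. Your description of cytomeres throughout does not mention one. That could be a sampling effect, because a 50 µm nucleus would appear in only a fifth of the sections through a 250 µm body. However, a large outline might also enclose several adjacent infected cells. Treating ten cells as one would inflate output per cell tenfold, far more than ordinary counting error. A single section cannot reliably settle this.

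Tissue is plentiful and student time is limiting, so a few dozen complete structures are worth more than hundreds of isolated profiles. Paraffin shrinkage largely cancels when volume and density come from the same material. Merozoites are only a micrometre or two across, however, so count their nuclei by focusing through a known depth under oil immersion, as flat scans will superimpose them.

I would order serial ribbons through about 400 µm from several birds, staining with H&E and probing occasional adjacent sections. Follow each complete structure, delimit its host cell, and sort by nuclear enlargement, with wall and cytomeres as supporting features. Measure large forms at about every fifth section and small ones at every section. Calculate output only for mature, single-cell units, multiplying merozoite-bearing volume by density. If the large forms cannot be assigned to single cells, report their yield per structure and leave the per-cell figure as a model uncertainty.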